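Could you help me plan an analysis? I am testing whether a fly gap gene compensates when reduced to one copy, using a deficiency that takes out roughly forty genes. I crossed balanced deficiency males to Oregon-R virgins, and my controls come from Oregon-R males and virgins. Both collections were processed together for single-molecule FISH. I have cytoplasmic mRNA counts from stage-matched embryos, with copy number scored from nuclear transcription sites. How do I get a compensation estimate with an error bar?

The females in both of your crosses were Oregon-R, and that makes the direct comparison sound. Large deficiencies cause trouble when the mother carries them, because halving many genes during oogenesis can change the egg and lift expression of even a zygotic gene. Partial compensation may then pass for complete. Your deficiency arrived in the sperm, and both groups developed in the same kind of egg, so you can analyze the data you have.

1. Reduce each embryo to one value, such as mean transcripts per cell within the same part of the expression domain.
2. Divide the average of the one-copy embryos by the average of the controls to obtain R.
3. Report 2R − 1 as the share of missing expression recovered. A ratio of 0.5 means none, and a ratio of 1 means all of it.
4. Resample whole embryos with replacement within each group a few thousand times, recalculating the estimate each time. The 2.5th and 97.5th percentiles give your 95% interval.

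No maternal correction or additional cross is needed for this estimate.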